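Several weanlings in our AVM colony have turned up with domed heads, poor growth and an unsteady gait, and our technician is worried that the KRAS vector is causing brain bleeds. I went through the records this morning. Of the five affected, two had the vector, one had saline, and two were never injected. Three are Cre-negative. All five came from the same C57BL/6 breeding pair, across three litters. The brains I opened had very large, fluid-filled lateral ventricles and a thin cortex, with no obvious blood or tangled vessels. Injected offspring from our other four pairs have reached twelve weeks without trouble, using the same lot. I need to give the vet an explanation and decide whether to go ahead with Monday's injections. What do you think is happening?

This looks like congenital hydrocephalus running in that breeding pair. It is a well-known problem in C57BL/6 mice and typically appears around weaning with exactly these signs. The vector doesn't explain it, since three of the five never received it, and two had no injection at all. The shared parents and the large ventricles without obvious blood also point away from AVM bleeding.

I'd go ahead on Monday with the same lot, using pups from the other four pairs. In the meantime:

- Euthanize any remaining affected animals promptly, as the condition is progressive, and check their littermates daily.
- Retire the pair and don't breed from their offspring.
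- Exclude that family from the study regardless of treatment, because mild ventricular enlargement could confound your results, and record why.
- Fix the next affected brain intact. H&E and Prussian blue can check for old bleeding if the vet wants confirmation.

You can tell the vet, "We have five cases of apparent spontaneous hydrocephalus across three litters from one pair, independent of injection and Cre status. Injected offspring of the other pairs are healthy at twelve weeks, and we are retiring the affected breeders."

If cases appear in other families, check how closely they are related and consider refreshing the breeding stock. Suspect the procedure only if new cases cluster in injected animals.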